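Ordinary heating or chilling can strip a mixture of its frailest parts while the remainder looks untouched. I've been reading about Wnt3a, a signalling protein that partly rides on a serum carrier. With heat-inactivated serum, Wnt3a is still there but less is carrier-bound, probably because the carrier is damaged.

Similarly, pepsin digests of the milk protein lactoferrin can become much less antibacterial when heated to stop digestion, possibly through unfolding or aggregation. Both times, a housekeeping step changes the thing being studied.

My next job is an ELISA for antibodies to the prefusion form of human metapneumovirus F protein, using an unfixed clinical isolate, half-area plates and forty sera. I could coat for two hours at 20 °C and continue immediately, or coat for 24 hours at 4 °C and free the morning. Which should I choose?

The second option assumes that a standard temperature leaves a delicate structure alone. Prefusion F could be my carrier complex or active digest, and losing it would make the sera look weak.

My reading concerns heat, so it can't say whether cold hurts. But many clinical isolates of a relative, respiratory syncytial virus, are inexplicably less stable at 4 °C than at 20 °C. A day's refrigeration can erase much prefusion signal while sparing total F.

That justifies suspicion, so I'll take the short coat. Before ever switching, I'll probe triplicates from both schedules with prefusion-specific and total F antibodies, and require equally good retention in the cold.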